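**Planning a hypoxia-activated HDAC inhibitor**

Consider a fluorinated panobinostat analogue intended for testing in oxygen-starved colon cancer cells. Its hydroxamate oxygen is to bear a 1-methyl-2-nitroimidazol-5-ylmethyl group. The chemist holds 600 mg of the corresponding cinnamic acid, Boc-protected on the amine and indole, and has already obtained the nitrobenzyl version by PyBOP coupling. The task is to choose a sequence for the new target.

Build the hydroxamic acid first, then alkylate it. Repeating the PyBOP route would require O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine, an unstable reagent that chilling cannot be assumed to save.

Treat the acid with carbonyldiimidazole followed by hydroxylamine hydrochloride. Deprotonate the isolated product with sodium hydride in DMF at −5 °C, add the chloromethyl nitroimidazole, and leave it for 18 hours at room temperature. With the other nitrogens protected, O-alkylation gives roughly 70–85%, although each new analogue needs a pilot. Remove Boc last. The chloride is a potent alkylator, and sodium hydride in DMF can run away, so work small and never heat.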